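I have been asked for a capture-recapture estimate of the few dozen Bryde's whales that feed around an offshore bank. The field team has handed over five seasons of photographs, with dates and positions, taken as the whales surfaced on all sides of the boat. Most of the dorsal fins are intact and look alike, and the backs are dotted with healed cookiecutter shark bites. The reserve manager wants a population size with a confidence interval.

Ordinarily I would start by rejecting everything except close, broadside fins, but that discards evidence these whales need. Their bites are hollows, which can show better obliquely, and a missed match turns one whale into two, inflating my estimate.

I will establish identities using every frame with readable detail, whatever its angle or range. Body marks get a focus and contrast grade, while angle and fin visibility enter only a separate fin grade. For the model, I will then draw a subset using consistent quality criteria, independent of markings. The benefit is unmeasured, so I will try matching one season with and without oblique frames.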